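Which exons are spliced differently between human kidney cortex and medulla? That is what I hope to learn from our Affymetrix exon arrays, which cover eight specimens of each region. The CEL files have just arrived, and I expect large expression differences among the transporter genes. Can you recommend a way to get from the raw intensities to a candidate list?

A common choice is PLIER for exons and IterPLIER for genes, but IterPLIER reports comparatively larger changes. Subtracting one from the other creates false skipping in up-regulated genes and false inclusion in down-regulated genes, however strict your significance threshold.

Use RMA for both summaries instead. Its output is already log2, so take exon minus gene signal in each specimen and compare cortex with medulla. Plot the resulting splicing index, ΔE − ΔG, against the gene change, ΔG. You want a correlation near zero before selecting candidates for RT-PCR.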